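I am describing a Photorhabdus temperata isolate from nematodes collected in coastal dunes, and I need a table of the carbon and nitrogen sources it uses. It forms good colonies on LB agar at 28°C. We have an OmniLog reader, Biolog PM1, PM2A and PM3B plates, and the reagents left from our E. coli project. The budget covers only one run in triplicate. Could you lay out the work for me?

Plan to replace the inoculating fluid. Biolog's IF-0a is reported to inhibit Photorhabdus growth and respiration, so usable substrates could look negative. Tested strains also could not use inorganic nitrogen, which means the carbon plates need an organic supply. That evidence is thin and comes from other species in the genus, so check your isolate before opening the plates.

1. Make sterile, ammonium-free M9 with 12.5 mM Na₂HPO₄, 22 mM KH₂PO₄, 8.5 mM NaCl, 2 mM MgSO₄ and 0.1 mM CaCl₂, at pH 6.8. Include Dye Mix A at 1×.
2. Compare this with IF-0a in a blank microplate, giving both mannose and Casamino Acids and matching their dye and cell density. Paler color in IF-0a implicates the fluid. Varying supplements alone could make inhibition look like a missing nutrient.
3. For PM1 and PM2A, supplement the M9 with Casamino Acids, starting at 0.05% w/v. They also supply carbon, so titrate to the lowest level that gives strong color with mannose and little without it.
4. For PM3B, supplement the M9 with 20 mM D-mannose and leave out Casamino Acids. Check glutamine against no nitrogen, since ammonium is an unsuitable positive control. Vitamins should be unnecessary at 28°C.
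5. Swab 48-hour LB colonies into each mix and adjust to 85% transmittance. For each plate, bring 0.12 mL of suspension to 12 mL with the same mix.
6. Load 100 µL per well in triplicate plates, and read every 15 minutes for 48 hours at 28°C.
7. Call a substrate positive only if its replicate curves consistently exceed the plate's negative control.

Label your table as respiration, because color need not mean growth. Mannose and the dilute inoculum are workable choices, but neither is known to be the best.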